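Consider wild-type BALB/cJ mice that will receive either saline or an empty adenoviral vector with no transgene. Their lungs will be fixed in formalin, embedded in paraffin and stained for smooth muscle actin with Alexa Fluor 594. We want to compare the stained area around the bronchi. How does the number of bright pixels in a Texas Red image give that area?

A pixel counts when its light exceeds the threshold. Assuming background stays below that threshold, counted pixels belong to the stained area S or a fluorescent reporter's area R. Counting shared pixels once gives:

Measured area = S + R − overlap.

In lungs containing mKate2, R matters because the protein survives paraffin processing and shows through Texas Red filters. Here neither mice nor vector encodes a reporter, so R and the overlap vanish, leaving S.

Keep Alexa Fluor 594, threshold against ordinary treatment-matched negative controls, and multiply the pixel count by the area per pixel.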